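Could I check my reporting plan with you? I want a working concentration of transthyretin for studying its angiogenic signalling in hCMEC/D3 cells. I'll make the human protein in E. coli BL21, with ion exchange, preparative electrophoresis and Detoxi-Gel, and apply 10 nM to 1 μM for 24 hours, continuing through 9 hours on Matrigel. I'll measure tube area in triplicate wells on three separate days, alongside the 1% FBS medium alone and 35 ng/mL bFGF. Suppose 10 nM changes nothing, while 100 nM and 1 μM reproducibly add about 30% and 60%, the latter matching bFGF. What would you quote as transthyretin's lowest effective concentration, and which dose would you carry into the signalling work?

Tube formation responds to many stimuli, so with a protein from E. coli I'd think about what comes along with it, chiefly endotoxin. Ion exchange and preparative electrophoresis should remove most bacterial material, and Detoxi-Gel then targets the remaining endotoxin. Your top dose, taken as tetramer, is about 55 μg/mL. If roughly 1 to 10 EU per mg survived, the cells would see around 5 to 50 pg/mL, well below the ng/mL or higher levels normally used to drive tube formation. Carryover is therefore an unlikely explanation for a response matching bFGF, and I'd credit it to transthyretin.

I'd quote 100 nM as the lowest effective concentration tested, giving about 30% more tube area than medium alone. With tenfold steps, the actual threshold lies somewhere between 10 and 100 nM. State whether your molarity means tetramer or monomer.

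For signalling, I'd take 1 μM. It gives the largest response, so pathway changes should be easiest to detect, and it is still below the few micromolar normally present in plasma.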